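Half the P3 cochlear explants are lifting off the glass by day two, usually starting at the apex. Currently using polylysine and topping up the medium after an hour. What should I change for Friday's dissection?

I would switch to Cell-Tak for Friday, since polylysine alone often holds cochlear tissue poorly. Coat clean glass at about 3.5 µg/cm², diluting it in 0.1 M sodium bicarbonate at pH 8 immediately before use. Leave it for at least 20 minutes, then rinse with sterile water.

Your top-up may also be loosening the tissue. Keep the medium shallow overnight, just covering the explant so that surface tension holds it down, and add warm medium slowly at the dish edge the next morning. Keep the dishes inside a larger one with a water reservoir to prevent drying, and change only half the medium at a time.

During dissection, remove the stria and Reissner's membrane and trim leftover modiolar tissue so the explant lies flat, hair cells up. The apex is the most tightly curled part, so cut the coil into two or three pieces, or trim the tip if you don't need it. Position each piece once, in serum-free medium, because sliding it damages the coating and serum competes for the surface.

If Cell-Tak won't arrive in time, use a thin rat tail collagen gel or Matrigel diluted about 1:10 over your polylysine. For persistent lifting, membrane inserts are a dependable fallback, though less convenient for live imaging.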